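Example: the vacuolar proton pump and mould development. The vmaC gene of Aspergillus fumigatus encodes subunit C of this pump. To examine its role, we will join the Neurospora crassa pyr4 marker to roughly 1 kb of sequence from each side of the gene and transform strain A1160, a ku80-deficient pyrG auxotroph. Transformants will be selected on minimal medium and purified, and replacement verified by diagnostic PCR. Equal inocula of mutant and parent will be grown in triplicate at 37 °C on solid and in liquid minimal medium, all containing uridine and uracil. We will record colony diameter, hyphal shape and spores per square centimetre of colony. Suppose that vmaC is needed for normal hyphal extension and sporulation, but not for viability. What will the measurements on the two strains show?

The ku80 deficiency of A1160 matters here, because it disables most non-homologous end joining. A cassette with 1 kb flanks will therefore usually integrate at vmaC alone, and diagnostic PCR confirms the replacement. Could a stray mutation or an effect on a neighbouring gene produce the defects instead? It would have to be both severe and coincidentally similar to loss of the pump, which is unlikely after a clean replacement, especially if separate transformants agree. Restoring vmaC is the usual formal confirmation, but this possibility does not alter the prediction. Uridine and uracil in all media also remove the nutritional difference between the pyr4-bearing mutant and its auxotrophic parent.

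The mutant will be recoverable, since the gene is dispensable for viability, although transformants may appear late. On plates, the parent will form broad colonies covered in grey-green conidia, while the mutant will form much smaller, compact and paler ones. In liquid, the parent will produce long, regular hyphae, whereas mutant hyphae will be short and probably swollen or abnormally branched. The mutant will also yield far fewer spores per square centimetre. Because that count is corrected for area, it shows reduced sporulation beyond what a smaller colony alone would give.

Together, these measurements would indicate that A. fumigatus can survive without subunit C but needs it for normal hyphal extension and spore production.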